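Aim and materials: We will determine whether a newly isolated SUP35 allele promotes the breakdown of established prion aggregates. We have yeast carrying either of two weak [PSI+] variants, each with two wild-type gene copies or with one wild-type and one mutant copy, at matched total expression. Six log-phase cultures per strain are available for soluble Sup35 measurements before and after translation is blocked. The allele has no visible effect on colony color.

Treatments: After baseline sampling, each culture will be divided between cycloheximide and cycloheximide plus 3 mM guanidine hydrochloride, an Hsp104 inhibitor. Incubation will last about 100 minutes, adjusted from a wild-type pilot.

Outcome: We will calculate R = soluble after / soluble before, measuring gel entry after incubation in 2% SDS at 53°C.

Reference: Each variant's own wild-type R will be the benchmark. Continued monomer capture is expected to push it below 1, so demanding an increase in soluble protein could reject an active allele.

Decision rule: A positive result requires statistical support for both of the following.

1. In cycloheximide alone, mutant R exceeds wild-type R in an unpaired comparison.
2. Guanidine lowers mutant R in a paired comparison, restoring the decline and arguing against failed incorporation.

Checks: Guanidine-treated wild type will gauge general inhibitor effects. Semi-denaturing agarose gels should show polymers shrinking in cycloheximide and remaining larger with guanidine.

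Interpretation: Curing is not required. Before accepting a negative result, we will raise the mutant-to-wild-type ratio. A positive result will count as indirect evidence of release, without establishing net clearance.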